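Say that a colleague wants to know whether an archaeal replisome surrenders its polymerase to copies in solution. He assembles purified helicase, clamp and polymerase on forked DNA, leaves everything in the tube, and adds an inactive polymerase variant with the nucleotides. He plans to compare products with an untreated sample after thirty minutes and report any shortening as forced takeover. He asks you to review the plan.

The customary endpoint comparison treats shorter DNA as proof of displacement, but it cannot tell why extension ended. Spare active enzyme in the untreated tube can resume synthesis after the first polymerase leaves. Dead enzyme can block that resumption without ever disturbing the first polymerase.

A short lifetime for the isolated enzyme would not settle matters either. Some helicase-coupled polymerases stay for minutes despite lasting only seconds alone, and their uninterrupted runs even measure longer under challenge. Whether this archaeal fork behaves that way needs testing.

He should first confirm that the variant inhibits when added before assembly, and verify the protein if it does not. Next he should collect time courses with no competitor, a range of dead-enzyme concentrations and matched active enzyme, including a washed, competitor-free reference.

Normal early growth with a plateau unaffected by dose suggests replacement after dissociation. Longer products call for a helicase-only control. Prompt shortening that increases with dose calls for challenging washed complexes. He should report forced takeover only if those halt ahead of the washed reference.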